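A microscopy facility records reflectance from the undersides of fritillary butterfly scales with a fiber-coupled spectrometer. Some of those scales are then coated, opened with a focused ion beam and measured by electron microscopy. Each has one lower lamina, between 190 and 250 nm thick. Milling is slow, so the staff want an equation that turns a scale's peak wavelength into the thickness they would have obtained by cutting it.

First determine Δ, the mean measured-minus-calculated peak wavelength, from milled scales of several thicknesses.

Reflections from the lamina's two faces differ by a path of 2nd·cosθ and a half-cycle phase flip. For thickness d, internal angle θ, order m and n = 1.56, calculated peaks are therefore 2nd·cosθ/(m + ½).

Observed peaks add Δ, typically 40–80 nm, which neither tilt nor coating explains. Rearranging gives:

d = (λ − Δ)(m + ½)/(2n·cosθ).

Omitting Δ overstates sectioned thickness by about 20–25 nm. Results differ between laboratories, so verify yours on additional milled scales.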